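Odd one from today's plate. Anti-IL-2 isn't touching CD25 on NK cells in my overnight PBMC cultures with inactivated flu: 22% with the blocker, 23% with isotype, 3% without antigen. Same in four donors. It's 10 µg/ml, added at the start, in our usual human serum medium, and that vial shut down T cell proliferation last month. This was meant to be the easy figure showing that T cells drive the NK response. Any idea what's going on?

I suspect CD25 just doesn't need IL-2 here. Anti-flu IgG in your human serum forms complexes with the virus and triggers CD16, which induces CD25 with help from virus-induced type I interferon. Failed blocking is less likely, given last month's result. NK IFN-γ depends on IL-2 and largely survives IgG depletion, so it should suit your figure better.

This may not hold everywhere, so measure both with blocker and isotype in your usual serum, the same lot depleted with protein G, and depleted serum with IgG restored. Include IL-2 alone, with and without blocker, to check the vial. Expect IgG depletion to lower CD25, and anti-IL-2 to lower IFN-γ. If CD25 persists, block the type I interferon receptor, then IL-12 and IL-18.

For the figure, compare IFN-γ in CD3-depleted and mock-depleted PBMC in IgG-depleted medium, with IL-2 add-back. If removing T cells leaves IFN-γ unchanged, they aren't driving this response.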